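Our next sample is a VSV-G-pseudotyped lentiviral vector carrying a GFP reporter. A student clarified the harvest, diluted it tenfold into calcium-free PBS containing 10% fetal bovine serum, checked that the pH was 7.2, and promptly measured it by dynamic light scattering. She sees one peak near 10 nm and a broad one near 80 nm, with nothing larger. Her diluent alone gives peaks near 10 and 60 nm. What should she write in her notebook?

The usual approach is to assign each peak to a component of matching size, and its flaw is that virions do not always travel alone. When serum protein is scarce relative to virus, as after purification, these vectors can cluster even in neutral, calcium-free buffer. The main peak then sits near 400-500 nm, and you would identify it by adding serum to disperse it.

But look at what she diluted into. She has a tenth of the original virus concentration in 10% serum, so each virion has plenty of protein around it. The condition for self-aggregation is absent. With little calcium and a pH of 7.2, she also has no reason to expect the calcium-dependent peak near 200 nm.

So we read this trace in the ordinary way, and she needs no serum titration. The 10 nm peak is free protein. The broad peak fits dispersed vector overlapping the serum material seen in her diluent. She should record both assignments and note that the overlap prevents her from quoting a precise virion diameter.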